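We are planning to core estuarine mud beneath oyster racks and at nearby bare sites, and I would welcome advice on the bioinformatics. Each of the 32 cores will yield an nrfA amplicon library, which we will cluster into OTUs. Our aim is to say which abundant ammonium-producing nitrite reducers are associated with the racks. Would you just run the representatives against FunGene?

I would run FunGene alongside two alternatives. With agricultural soil, its plain lineages give no more than Bacteria for many abundant nrfA OTUs that differ by treatment, whereas a clade-labeled database names many more. Your mud may behave similarly, but that has to be checked.

1. Collect nrfA references of established clade, plus environmental clones within those clades, particularly sediment clones. Pad any absent ranks.
2. Save an unprefixed version and one with each sequence's own clade prefixed to every rank.
3. Withhold some known sequences from both versions and from FunGene.
4. Classify these and your representatives against all three, using mothur's Wang method at one cutoff. A bootstrap threshold of 50% will serve.
5. Compare useful names for your OTUs and errors on the withheld sequences. Count clone-only matches separately and report them as clades, since they name no organism.

The unprefixed version is there because the soil benefit could stem from reference content or from labeling. Stay with FunGene if it reliably names your targets. Otherwise, take the curated references if they help, and retain prefixes if they add names without adding errors. If neither version improves matters, gather closer sediment references.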